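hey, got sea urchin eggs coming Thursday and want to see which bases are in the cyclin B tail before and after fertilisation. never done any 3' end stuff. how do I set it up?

I'd ligate an adapter to the RNA 3' ends, amplify the cyclin B tail and sequence it. Avoid oligo(dT) selection or priming, which loses short tails and terminal bases.

1. Order a preadenylated, 3'-blocked DNA adapter, matching RT and reverse primers without added 3' T's, and truncated T4 RNA ligase 2 KQ today. You also need two nested forward primers, roughly 200 and 100 nt before your species' poly(A) site.
2. On Thursday, collect eggs before fertilisation and at 15, 30 and 60 minutes, ideally from three females. Check that over 90% raise fertilisation envelopes.
3. Pellet, remove the seawater and homogenise in ten volumes of TRIzol. Samples keep at -80 °C if reagents are late.
4. Extract and freeze half of each prep, then ligate 1 µg RNA to 20 pmol adapter overnight at 16 °C, with 15% PEG 8000 and no ATP.
5. Reverse transcribe and run two nested PCRs of 15 to 20 cycles, including a no-ligase control.
6. Check on a 2% gel, where longer tails give an upward smear, then bead-clean without cutting bands.
7. Send for PacBio HiFi amplicon sequencing and request individual reads. MiSeq is fine if you mainly want terminal bases.
8. Amplicons may overstate U at the start of the tail, so check the junction against the genome and confirm the position and frequency of non-A bases using the saved RNA. Ribodepleted RNA-seq tests the first positions without sharing your ligation and gene-specific PCR.

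Practise on spare RNA first, and include a synthetic RNA with a pure A tail to measure false non-A calls.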